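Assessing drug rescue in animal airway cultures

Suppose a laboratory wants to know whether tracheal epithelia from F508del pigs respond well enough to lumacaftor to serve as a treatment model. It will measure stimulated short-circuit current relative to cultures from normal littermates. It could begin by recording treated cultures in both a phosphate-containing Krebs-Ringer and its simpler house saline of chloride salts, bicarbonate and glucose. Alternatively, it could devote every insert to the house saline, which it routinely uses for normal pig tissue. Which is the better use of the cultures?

The customary approach is to validate a solution on normal tissue and trust normalization to cancel any remaining influence. This fails when the solution affects the rescued mutant differently from the control. In Fischer rat thyroid and primary human airway epithelia, lumacaftor-rescued F508del-CFTR passes roughly 2.5 to 4 times as much stimulated current with phosphate as without it, while wild-type current shows no detectable difference. Additional replicates in a phosphate-free bath merely give a more precise estimate of the lower value.

Pig epithelium may or may not behave the same way, so the laboratory should take the first option and check.

1. Prepare Krebs-Ringer containing 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, and a companion solution without them. Match potassium, chloride and pH. The two salts supply about 4.9 mM potassium, so simply leaving them out changes more than phosphate.
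2. Use sodium-containing apical baths, since the effect in human airway cells probably involves sodium-coupled phosphate uptake. Suppress sodium channel current with 10 μM apical amiloride.
3. Divide lumacaftor-treated inserts from each animal between the solutions and record them in parallel. Do likewise with vehicle-treated and normal cultures.
4. Apply the same stimulus throughout, wait for a stable response, and add CFTRinh-172. Confirm in the normal cultures that the inhibitor works, as its potency varies among species.
5. Compare the inhibitor-sensitive currents. A larger current from treated inserts in the phosphate solution means that the readout depends on it.
6. Calculate percent of normal separately for each solution, as 100 × mutant current ÷ normal current, and label each figure with its buffer.

If the two solutions give equivalent rescue, the laboratory can continue with its house saline. If phosphate increases it, the laboratory should repeat any phosphate-free measurements instead of rescaling them, and judge the model on recordings made with phosphate and apical sodium.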